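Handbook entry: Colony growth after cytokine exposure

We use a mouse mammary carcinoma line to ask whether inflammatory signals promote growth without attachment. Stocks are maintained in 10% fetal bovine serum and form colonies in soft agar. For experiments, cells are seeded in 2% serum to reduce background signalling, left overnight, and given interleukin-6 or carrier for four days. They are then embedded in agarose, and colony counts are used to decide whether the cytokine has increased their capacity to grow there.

Most people would compare cytokine with carrier and trust the full serum in the gel to undo the days at 2%. However, low-serum preculture can suppress colony formation almost completely despite a rich gel, making a preserved ability look newly acquired. The evidence is narrow and may not extend to mouse cells, so begin with a check.

1. Pilot untreated cells after five days in 2% or 10% serum. This reveals any dependence on preculture and guides density and imaging. If there is none, the 2% pair is sufficient.
2. Otherwise, prepare carrier and cytokine arms in both sera, or at least add untreated cells in 10%. The matched control isolates the cytokine's effect, while the full-serum control shows what the line could already do.
3. Assign serum at seeding and match attachment and recovery periods within pairs, because even a short stay in full serum might shift the baseline.
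4. Harvest every arm identically into 10% serum and count viable cells three times, since counting errors carry into the result. Retain large, granular cells, which may form colonies.
5. Plate triplicate wells of a 96-well plate, starting with 5,000 viable cells in 100 µL of 0.35% low-melting agarose over 50 µL of 1% agarose. Use 10% serum in both layers so that the arms differ only in their history.
6. Score on one day between days 10 and 20, and divide colonies by viable cells plated. Subtract carrier from cytokine efficiency within each serum level, because ratios swing wildly near zero.
7. Inspect the untreated 10% wells first, as they test the assay. Growth there, with little from viable 2% controls, indicates a suppressed baseline. If both are empty, check viability, the gel and the line's competence.
8. Fit the claim to the controls. Exceeding only the 2% carrier shows increased growth under that condition. An increase in both sera supports a broader gain.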